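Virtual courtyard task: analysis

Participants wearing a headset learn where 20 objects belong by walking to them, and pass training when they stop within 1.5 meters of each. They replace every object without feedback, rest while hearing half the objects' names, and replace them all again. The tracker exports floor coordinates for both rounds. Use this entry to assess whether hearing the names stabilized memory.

1. Calculate drift, the straight-line distance between each object's two placements. Our generous pass radius leaves personal offsets, which the names presumably reactivate. Distance from the target can conceal sideways movement, even after baseline adjustment.
2. Pool conditions and confirm that drift averages less than final target error for most participants. Otherwise use error, because the offsets may be noise.
3. Test participants' unnamed-minus-named drift differences against zero. Positive values indicate stabilization.
4. Report target error too, since steady placements can be wrong and drift's extra sensitivity remains unproven.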